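Halving a legume root nodule is meant to reveal whether symbiotic bacteria live inside, with pink meaning yes. Chickpeas treated with the hormone cytokinin, however, can make uninfected swellings that also turn pink, inflating the count.

Staining for CD14 is meant to flag monocytes so that they can be dropped from a T cell analysis. In human liver it flags some real T cells too, and these get thrown out. Neither signal stays exclusive once the setting changes.

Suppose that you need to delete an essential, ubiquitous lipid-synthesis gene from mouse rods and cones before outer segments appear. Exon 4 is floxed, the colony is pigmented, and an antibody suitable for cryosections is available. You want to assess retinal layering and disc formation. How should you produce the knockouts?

Your identifying signal will be a Cre driver, and it too may select bystanders. The 12-kb Crx-Cre includes retinal pigment epithelium (RPE) and brain, so it risks exaggerating what photoreceptors need. For the cytosolic HSP90 pair, our only guide, it causes whorls and systemic disease, possibly through those tissues. BAC-Crx-Cre blocks outer segments but leaves layers and growth normal. A second stain cannot undo a deletion, so choose before breeding.

1. Order the 219-kb BAC-Crx-Cre by name, and confirm the construct.
2. Verify with a tdTomato cross that photoreceptors are labelled and RPE is not. Inspect bipolar cells too.
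3. Mate Cre-positive flox/+ mice to flox/flox mice, expecting one-quarter knockouts if the loci are unlinked.
4. At postnatal day 9, check protein loss and layering in sections, and discs by electron microscopy.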